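When does a misshapen cell merely reflect a big one? In fly intestines, the cell-death inhibitor DIAP1 can enlarge stem cells, for reasons unknown. Since large cells have more irregular outlines, the treated group can seem deformed through size alone. Any measurement that grows with a side trait can single out a group in this way.

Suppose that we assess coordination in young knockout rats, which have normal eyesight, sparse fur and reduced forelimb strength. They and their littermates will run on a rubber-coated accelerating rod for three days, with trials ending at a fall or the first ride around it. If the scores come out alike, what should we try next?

Simply timing falls would admit a side trait. Clinging can raise latency as size raises irregularity, making stronger littermates seem more agile. Our present cutoff, meanwhile, would conceal any real difference in clinging. Both errors can occur with mice. For these rats they are suspicions, which depend on how much the animals rotate.

Find out by measuring both phases together:

1. Film each trial until the fall or a 300-second limit.
2. Record the first full passive rotation, the final time and the rotation count. If rotations hardly occur, fall time suffices.
3. Otherwise, compare genotypes on time before and after the first rotation, treating trials as repeated measures.
4. Read shorter walking as possible incoordination, and a shorter later phase with fewer rotations as reduced ability or motivation to hold on.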